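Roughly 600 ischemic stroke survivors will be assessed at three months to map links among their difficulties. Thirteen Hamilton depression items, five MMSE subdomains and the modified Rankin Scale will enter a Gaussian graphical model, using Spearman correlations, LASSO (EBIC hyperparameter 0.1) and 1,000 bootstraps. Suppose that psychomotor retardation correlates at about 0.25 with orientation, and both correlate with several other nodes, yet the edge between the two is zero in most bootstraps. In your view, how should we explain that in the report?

Consider what a survivor brings to the assessment. Someone with a more severe stroke may move and answer slowly, lose track of the date, struggle with recall and need daily help. Slowing and disorientation can thus occur together without either telling you much about the other once the remaining difficulties are known. Your correlation measures that co-occurrence, whereas the edge measures what remains after adjusting for the other 17 nodes.

One concern is that the Rankin score is global disability, which may partly result from both symptoms, so adjusting for it could cancel a real link. To do that alone, it would need correlations of about 0.5 with each. Correlations of roughly 0.3 to 0.4 would remove only part of the association, and some of that would be legitimate adjustment for shared severity. With several other shared neighbours, you need no such distortion to explain the zero, although refitting without Rankin is an easy check.

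LASSO also sets small edges to zero. With 600 patients, a partial correlation has a standard error of roughly 0.04, so a residual link around 0.05 could easily disappear, while one near 0.2 should usually survive.

I would report it this way: "Psychomotor retardation and orientation were modestly correlated (Spearman's rho about 0.25), but their edge was zero in most bootstraps, suggesting that the association is largely shared with other measured difficulties. A small unique association cannot be excluded." Give the edge's inclusion frequency and name the shared neighbours, without claiming that they causally mediate the link.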